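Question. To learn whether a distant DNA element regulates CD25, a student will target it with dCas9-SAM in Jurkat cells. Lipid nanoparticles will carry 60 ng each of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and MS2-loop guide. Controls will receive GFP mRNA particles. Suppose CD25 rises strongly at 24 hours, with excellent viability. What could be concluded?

Model answer. The inference requires an activator to work only where it is recruited, yet it is supplied in bulk. Plentiful proteins can bypass requirements that bind them at lower levels. A damaged plant immune receptor, for example, can still kill leaf cells when overexpressed with its partner, possibly because quantity makes up for the defect.

Here the requirement bypassed is the guide. Excess MPH can activate a promoter without targeting, although how is unproven, and equal masses supply over 100 times the recommended proportion. GFP particles contain no MPH and cannot expose this. An irrelevant stretch of DNA could thus be declared an enhancer, so the result would be inconclusive.

The student should keep 80 ng dCas9-VP64 and 100 ng guide per 100,000 cells, and titrate separately packaged MPH from 100 to 0.1 ng, plus zero, expecting to settle near 0.6 ng. The right dose is the lowest that nearly maximises the difference between a validated promoter guide and a scrambled MS2-loop guide, with the latter near untreated levels. The element should then be retested against scrambled at that dose.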